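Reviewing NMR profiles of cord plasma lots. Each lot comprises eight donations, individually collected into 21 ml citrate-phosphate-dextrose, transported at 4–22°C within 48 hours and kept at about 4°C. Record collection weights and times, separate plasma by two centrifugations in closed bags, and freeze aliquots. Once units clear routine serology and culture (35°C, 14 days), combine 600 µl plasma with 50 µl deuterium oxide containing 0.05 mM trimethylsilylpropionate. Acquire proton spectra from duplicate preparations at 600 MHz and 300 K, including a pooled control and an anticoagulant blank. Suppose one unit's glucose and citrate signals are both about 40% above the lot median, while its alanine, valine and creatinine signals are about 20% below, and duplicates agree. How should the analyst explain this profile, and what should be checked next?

The two raised signals are both major ingredients of the anticoagulant, while the three lowered ones come from the blood. Because every bag contains 21 ml of citrate-phosphate-dextrose, a smaller collection produces just this pattern.

The sizes fit too. If anticoagulant makes up a third of the median unit's plasma, raising that share to 47% increases citrate by 40% and dilutes native metabolites by 20%. Assuming a haematocrit near 50%, that means roughly 50 ml of blood against a typical 85 ml, both plausible collections. Glucose should broadly follow citrate, although some enters red cells.

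Bacteria could alter metabolites before freezing, but they would need substantial growth to remove a fifth of these compounds, and the unit has cleared culture. They would also tend to consume glucose rather than raise it alongside citrate. Blood cell metabolism during transport is a similarly poor explanation, since it lowers glucose and raises lactate without evenly reducing alanine, valine and creatinine.

I would report this as most likely a low-volume donation with a higher anticoagulant fraction, with no evidence here of a donor abnormality or spoilage. Check its recorded net collection weight against the other seven first, and calculate each anticoagulant fraction as 21 ml divided by the sum of 21 ml and the native plasma volume, using haematocrit if available. Cross-check that against citrate relative to your anticoagulant blank. After dilution correction, alanine, valine and creatinine should return close to the lot median. If the weight is ordinary, check for a high haematocrit or a bag-fill error.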